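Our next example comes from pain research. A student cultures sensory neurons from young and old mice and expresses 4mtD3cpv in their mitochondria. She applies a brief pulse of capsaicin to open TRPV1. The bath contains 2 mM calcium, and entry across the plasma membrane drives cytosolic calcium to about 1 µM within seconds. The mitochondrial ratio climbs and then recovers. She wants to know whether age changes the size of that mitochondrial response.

Match the sensor to the size of the expected rise, which here means keeping 4mtD3cpv. Some of you will associate TRPV1 with mitochondrial signals that this probe misses. That happens when channels in the ER release calcium slowly, pumps retrieve much of it, and the matrix hardly leaves its resting level. For that job you would pick the more sensitive mito-R-GECO1.

Now look at where her calcium comes from. It pours in from a 2 mM bath, and the mitochondria face a micromolar load almost at once. There is no faint signal to rescue. Indeed, a probe with a Kd near 0.14 µM could fill up in both age groups and make them look alike.

So she proceeds in the ordinary way. She corrects each channel for background, forms the FRET ratio, and measures the peak above baseline in each neuron. She obtains a maximum ratio at the end to check that the peaks were within range. Then she compares ages, treating each mouse as a replicate.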